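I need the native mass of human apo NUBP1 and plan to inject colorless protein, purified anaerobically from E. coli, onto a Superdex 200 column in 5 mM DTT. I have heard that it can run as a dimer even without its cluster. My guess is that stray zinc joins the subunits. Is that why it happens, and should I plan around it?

Do plan around it. That dimer survives anaerobic purification and 5 mM DTT, and it requires the C-terminal cysteines. A bridging metal is likely, but neither zinc nor any other has been established, and the chelator that yields monomer might act another way.

The key step is an overnight, room-temperature incubation in 100 mM pyridine-2,6-dicarboxylic acid (PDC) and 25 mM MOPS, pH 7.0. Prepare a mock with salt at matching ionic strength. Size both at equal concentration beside untreated protein and a fold-checked mutant with both cysteines changed to alanine.

Remove the PDC and reconstitute treated protein and mutant anaerobically overnight at room temperature in 50 mM Tris, 100 mM NaCl and 5 mM DTT, pH 8.0, with up to 12-fold FeCl3 and Na2S. Include a sulfide-free sample. Desalt and measure size, iron and sulfide promptly, because the bridge decays over hours. Expect slightly more than half to dimerize, and credit the cluster only if both sulfide and the cysteines are needed.

Report the monomer mass as apo if chelation and mutation both give monomer while the mock stays dimeric.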